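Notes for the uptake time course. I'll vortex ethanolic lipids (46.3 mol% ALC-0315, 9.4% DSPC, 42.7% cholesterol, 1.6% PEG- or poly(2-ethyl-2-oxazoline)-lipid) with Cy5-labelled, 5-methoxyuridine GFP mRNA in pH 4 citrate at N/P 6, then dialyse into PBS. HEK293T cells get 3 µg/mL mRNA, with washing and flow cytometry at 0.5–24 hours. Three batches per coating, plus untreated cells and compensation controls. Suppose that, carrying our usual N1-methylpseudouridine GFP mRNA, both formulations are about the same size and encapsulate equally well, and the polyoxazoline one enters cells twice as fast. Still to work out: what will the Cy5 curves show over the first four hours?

Let's start with what this formulation needs from its cargo. It was developed for unlabelled RNA and relies on a long, flexible polyanion that pairs with protonated ALC-0315 at pH 4. Our labelled mRNA still has one phosphate per nucleotide, and swapping N1-methylpseudouridine for 5-methoxyuridine leaves that backbone intact.

Could Cy5 change assembly enough to give us unrepresentative particles? A roughly 1,000-nucleotide message carrying a few dozen dyes gains perhaps 10% in mass. At N/P 6, lipid outweighs RNA by roughly twentyfold, so the dye is around half a percent of the particle. Size is governed mainly by mixing and the polymer-lipid, and the cell encounters a surface that is still mostly lipid and polymer. We might get a modest size shift, but to erase a twofold difference it would have to be large and affect one coating preferentially. That is unlikely with the same cargo in both, and routine sizing of the labelled batches would reveal it.

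Then we ask whether fluorescence follows uptake. Closely packed Cy5 can self-quench, but similar loading should give similar quenching in both formulations. Cy5 is also largely insensitive to endosomal pH and needs neither escape nor translation to be seen. Particles left on the surface after washing may contribute at 30 minutes, while dye loss and recycling matter more at later times. Neither is likely to overturn the comparison over four hours.

We should see both Cy5 curves rise over the first four hours, with the polyoxazoline curve climbing about twice as steeply and giving roughly twice the background-subtracted signal while uptake remains near linear. We should compare median intensity after subtracting untreated cells, because the percentage of positive cells may approach 100% in both groups and hide the difference. The gap may narrow later as uptake levels off.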